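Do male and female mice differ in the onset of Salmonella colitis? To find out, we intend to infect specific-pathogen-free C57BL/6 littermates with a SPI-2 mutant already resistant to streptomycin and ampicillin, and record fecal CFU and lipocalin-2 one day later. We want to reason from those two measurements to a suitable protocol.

CFU reflects bacterial growth, whereas lipocalin-2 reflects the host's response, and the first can be high without the second. Either antibiotic opens the gut to this mutant, yet with a microbiota present, day-one lipocalin-2 after streptomycin is about one hundredth of that after ampicillin. If, as seems likely, the kinds of surviving commensals govern the response, making room for Salmonella is only part of a pretreatment's job. Comparing colitis between sexes requires producing colitis first. We therefore gavage both sexes with 20 mg ampicillin and give the resistant mutant 24 hours afterward.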